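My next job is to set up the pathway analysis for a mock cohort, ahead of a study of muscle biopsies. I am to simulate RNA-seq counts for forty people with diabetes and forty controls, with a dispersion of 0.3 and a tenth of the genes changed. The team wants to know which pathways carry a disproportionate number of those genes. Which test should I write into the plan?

The standard choice is gene set enrichment analysis with sample permutation, whose weakness is that it produces many false enrichments in simulated counts with dispersions of 0.01 or lower. My dispersion will be 0.3, where those calls seldom or never appear. Forty people per group give me plenty of labels to permute, and doing so preserves any correlation between genes. I have no reason to switch tests. I will normalize the counts, keep the default signal-to-noise score, run 1,000 sample permutations, and report pathways with a false discovery rate below 0.05.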